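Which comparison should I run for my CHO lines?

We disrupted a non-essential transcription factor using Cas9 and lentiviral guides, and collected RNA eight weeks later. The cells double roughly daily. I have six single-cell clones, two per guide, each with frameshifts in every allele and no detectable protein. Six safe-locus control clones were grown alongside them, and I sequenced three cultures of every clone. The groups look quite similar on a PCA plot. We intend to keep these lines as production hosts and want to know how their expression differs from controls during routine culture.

Most people would start with a standard knockout versus control comparison, and that is the right choice here.

There is a similar-looking experiment where it misleads. When you seek a factor's targets in a freshly edited, dividing pool, changes present around days 3–5 can disappear within about a week of transduction. Cells with working copies may outgrow the rest, or the mutants may adjust. Neither sorting nor a clean fitness screen prevents this, so one collects near day 4, or day 2 for essential genes. Not every lab sees such fading, and a short time course is how to check a given line.

Your material is established, fully null clones. They contain no functional subpopulation to take over, and any adjustment they have made belongs to the host you want to describe. Proceed like this:

1. Inspect mapping rates and library sizes, and confirm sample identities from reads over the edited site where coverage allows.
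2. Sum the counts from the three cultures of each clone. The clone is your independent unit, giving six against six.
3. Filter barely expressed genes, normalise, and fit a negative binomial model with genotype and any preparation batch.
4. Apply your usual FDR cutoff, such as 0.05, and report effect sizes with confidence intervals. There is no dilution by unedited cells to allow for.
5. Plot each hit by clone and guide. CHO clones vary considerably, so trust differences shared across all three guides.
6. Look at the pathways relevant to production, and measure growth and titre directly.

If little emerges and the intervals are narrow, conclude that the established knockouts resemble the controls in routine culture. That answers your question. Just keep the claim to the adapted lines, since what the factor regulates immediately after its loss is a separate matter.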